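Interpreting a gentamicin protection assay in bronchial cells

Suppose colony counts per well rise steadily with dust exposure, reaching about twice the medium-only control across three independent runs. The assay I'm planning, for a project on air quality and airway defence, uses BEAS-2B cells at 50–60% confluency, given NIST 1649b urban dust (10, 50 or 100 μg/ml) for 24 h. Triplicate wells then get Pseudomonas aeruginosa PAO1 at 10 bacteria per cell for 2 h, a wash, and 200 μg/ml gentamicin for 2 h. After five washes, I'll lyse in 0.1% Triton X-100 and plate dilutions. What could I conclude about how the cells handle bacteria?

Gentamicin enters intact cells poorly, so after 2 hours at 200 μg/ml and five washes, your colonies should mainly represent bacteria that entered the epithelial cells and were still alive at lysis.

At up to 100 μg/ml of dust, it is natural to wonder whether the rise just reflects cell death. For that to explain it, dead cells would have to shelter more bacteria than living ones. However, a cell with a broken membrane lets gentamicin in, and a detached cell leaves with the washes, taking its bacteria along. Both lower the count per well. Losing cells could leave more bacteria available to each survivor, but with fewer cells to infect, that would roughly offset the loss at best. If dust removed a fifth of the cells, for example, a doubled count per well would mean about 2.5 times as many bacteria per remaining cell. Cell killing is therefore a poor explanation for a steady increase across doses.

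The count is taken about 4 hours after bacteria are added, so it reflects how many got in, together with any killing or growth inside during that time. The graded response, repeated in three independent runs, gives you good reason to attribute the change in that balance to the dust.

You could conclude that 24 hours of urban dust exposure leaves BEAS-2B cells more permissive to intracellular PAO1, through greater entry, better early survival or both, raising the viable intracellular burden dose-dependently to about twice that of untreated cultures.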